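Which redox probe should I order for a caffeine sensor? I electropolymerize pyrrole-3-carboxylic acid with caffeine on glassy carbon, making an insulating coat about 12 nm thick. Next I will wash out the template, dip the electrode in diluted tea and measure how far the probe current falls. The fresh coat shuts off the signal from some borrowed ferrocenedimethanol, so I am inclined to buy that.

A fast, neutral probe is the usual pick, but it may miss binding. Your fresh coat can block every probe, yet extraction leaves it thinner and more porous. Ferrocenedimethanol or hexaammineruthenium may then react almost freely, whether or not caffeine binds. Start with ferricyanide, which an anionic film is likelier to keep hindering. Check that its peak after extraction, I₀, stays clearly below the bare peak. Measure I after rebinding, and compare (I₀ − I)/I₀ with a non-imprinted control. This advice rests on another polymer, so check your borrowed probe the same way.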